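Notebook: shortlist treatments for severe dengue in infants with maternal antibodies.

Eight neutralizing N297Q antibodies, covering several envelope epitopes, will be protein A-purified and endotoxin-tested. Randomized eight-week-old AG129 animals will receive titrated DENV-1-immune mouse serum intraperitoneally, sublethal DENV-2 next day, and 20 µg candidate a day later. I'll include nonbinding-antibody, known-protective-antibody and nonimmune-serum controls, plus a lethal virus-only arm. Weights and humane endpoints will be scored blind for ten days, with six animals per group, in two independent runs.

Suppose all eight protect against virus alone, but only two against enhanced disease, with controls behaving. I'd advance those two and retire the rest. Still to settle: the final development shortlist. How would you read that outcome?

By the time treatment arrives, the virus has had a day to replicate, and new virions in the enhanced arm emerge into cross-reactive mouse antibodies. These coat the particles and direct them into cells bearing Fc receptors. An N297Q candidate must either neutralize despite that coat or compete it off. Protection against virus alone tests neither ability, so a split between the arms is biologically plausible.

Enhancement by the candidates themselves is unlikely because N297Q largely removes Fc gamma receptor binding. Endotoxin testing and the nonbinding control make nonspecific effects unlikely, while the nonimmune-serum control ties the worsened disease to immune serum. Adult AG129 mice are imperfect stand-ins for infants, but passive transfer does capture the presence of antibody without dengue immune memory.

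The more serious concern is what makes up the coat. If the two winners work by displacing enhancing antibodies, their success depends on which epitopes this particular serum occupies. Cross-reactive mouse responses can be heavily directed at the envelope fusion loop, favoring candidates that compete there. An infant carries human maternal IgG, which also targets the fusion loop but often includes substantial anti-prM activity and varies between mothers. A candidate that displaces the mouse antibodies could leave enough human IgG attached to permit uptake. Conversely, one of the six failures could be obstructed by mouse antibodies that are less abundant in human serum. Well-behaved controls and a second run would not expose this, because the enhancing repertoire remains murine.

I would treat the two as provisional leads and keep the other six until one further comparison is done. Retest all eight against enhancing concentrations of IgG from several dengue-immune mothers or cord samples, first in Fc receptor-bearing cells and then confirming the best in mice. I am fairly confident that the ranking risks being serum-dependent, though unsure whether it will actually change.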